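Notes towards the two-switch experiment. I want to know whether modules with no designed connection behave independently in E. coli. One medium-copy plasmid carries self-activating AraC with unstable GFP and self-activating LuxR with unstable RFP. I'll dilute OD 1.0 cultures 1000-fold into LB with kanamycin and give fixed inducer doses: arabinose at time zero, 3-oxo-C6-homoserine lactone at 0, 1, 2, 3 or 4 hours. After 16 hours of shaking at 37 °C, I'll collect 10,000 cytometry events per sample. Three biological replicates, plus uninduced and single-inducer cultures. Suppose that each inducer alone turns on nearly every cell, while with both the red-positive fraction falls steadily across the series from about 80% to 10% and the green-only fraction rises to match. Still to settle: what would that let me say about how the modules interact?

I'm borrowing the logic of an independence test, which assumes that each part sees the same environment alone and in combination. These switches live in growing cells with finite ribosomes and polymerase, and each amplifies its own expression from a medium-copy plasmid. If they were independent, nearly every cell should be double-positive. Losing red while retaining green is a large departure from that.

My first worry is that an endpoint comparison assumes an unchanging culture, whereas later lactone means less exposure and denser cells. Still, even the last addition leaves 12 hours. Starting at OD 0.001, I'd estimate roughly OD 0.1–0.5 at four hours, so some growth remains. The decline also begins at one and two hours, when cultures are very dilute, and red is already reduced with simultaneous addition. Timing alone is unlikely to explain that pattern, although it could steepen the end. I'll match the lactone-only cultures to the addition times to measure its contribution.

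Unstable reporters also assume spare protease capacity. If both tags use the same protease, though, abundant GFP should slow RFP degradation and increase red. That is the wrong direction to explain an eightfold fall in red-positive cells.

So, with lactone alone still effective at the matched times, I can say that the modules are not independent: activating AraC suppresses activation of the LuxR switch, and does so more strongly with a longer head start. The likeliest explanation is competition for shared expression capacity, amplified by positive feedback, so that the established switch keeps the other below threshold. These data would not identify the limiting resource, exclude a contribution from altered growth, or show that suppression is mutual. Reversing the inducer order would test reciprocity, and replacing the AraC module with an unrelated, comparable expression load would test whether burden is sufficient.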